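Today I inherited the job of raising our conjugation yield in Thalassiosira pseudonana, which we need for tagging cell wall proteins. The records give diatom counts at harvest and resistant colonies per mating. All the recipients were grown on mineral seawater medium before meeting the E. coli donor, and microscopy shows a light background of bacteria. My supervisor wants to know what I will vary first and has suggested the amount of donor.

Colony counts reflect both how many recipients go in and how those recipients were grown. In Phaeodactylum tricornutum, four days on ½×L1 agar with 5% LB roughly doubles the harvest and also doubles exconjugants per cell, even with a few resident bacteria. Varying only the donor would miss any such effect.

That knowledge has a thin basis, and I can't assume it extends to Thalassiosira. Still, our light bacterial background shouldn't stop me testing it.

I'll grow replicate batches on our medium with and without 5% LB, keeping salinity, light and temperature alike. After four days I'll count diatoms and look for overgrowth. If bacteria have taken over, I'll reduce them and restart. Otherwise, I'll mate equal numbers of diatoms with one donor preparation, using identical recovery and selection, plus no-donor controls.

I'll calculate cells per batch and colonies per cell mated separately, because mating whole harvests would confuse better growth with better recipients. If LB raises the product of those two numbers reproducibly, I'll adopt it.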